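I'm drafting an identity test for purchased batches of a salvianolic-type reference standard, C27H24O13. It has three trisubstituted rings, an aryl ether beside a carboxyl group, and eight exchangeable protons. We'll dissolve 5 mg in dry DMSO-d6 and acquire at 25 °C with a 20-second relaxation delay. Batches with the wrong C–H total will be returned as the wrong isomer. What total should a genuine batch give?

Your test equates the protons a molecule contains with the protons a spectrum displays. Those can differ when part of a molecule alternates between arrangements at a rate that washes out its signals. A long delay prevents saturation, but does nothing for a line too broad to integrate.

By subtraction, your standard contains sixteen C–H protons. However, acids of this kind can show fewer in DMSO-d6, with the oxymethine and the aromatic proton ortho to the ether lost while everything else looks crisp. Exchange is a reasonable explanation, though unconfirmed. You might count about fourteen, read one ring as tetrasubstituted, and return good material.

Write the method so that the dry-solvent count is only a lower bound, and don't adopt fourteen as the target, since the shortfall may vary. Have the analyst add a few microlitres of D2O, reacquire, and integrate against a sharp one-proton signal, including any broad singlets that emerge. Look in both the oxymethine and aromatic regions, since the exact shifts depend on the isomer. If the total is still below sixteen, require HSQC and HMBC at about 328 K before anyone judges the ring substitution or rejects the batch.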